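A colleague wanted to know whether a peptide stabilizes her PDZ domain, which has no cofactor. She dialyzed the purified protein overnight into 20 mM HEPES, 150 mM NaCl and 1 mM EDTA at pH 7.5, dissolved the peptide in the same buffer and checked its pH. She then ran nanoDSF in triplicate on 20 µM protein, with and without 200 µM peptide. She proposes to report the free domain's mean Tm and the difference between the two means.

Her analysis is sound. Stray metal can inflate a melting temperature when it arrives with the protein or ligand and remains available to bind the folded state. That possibility normally calls for comparing untreated and Chelex-treated samples. Here, however, the protein was dialyzed and melted in 1 mM EDTA, which far exceeds any plausible trace metal from either component. Exchangeable metal is already sequestered, so resin treatment is unnecessary. She should report the baseline and Tm(with peptide) − Tm(alone) as planned, along with the replicate scatter and the full buffer composition.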